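Reads containing the reverse-transcription primer can turn up in a sequencing library meant to hold only the starts of RNAs. Possibly the enzyme copies the primer to its free end and jumps to another template, making a byproduct that passes for a real tag.

Western blots have their own impostor. Heating a membrane protein in harsh detergent can aggregate it into a sharp band that resembles a sugar-modified form. In both cases, the procedure manufactures something that is then credited to the sample.

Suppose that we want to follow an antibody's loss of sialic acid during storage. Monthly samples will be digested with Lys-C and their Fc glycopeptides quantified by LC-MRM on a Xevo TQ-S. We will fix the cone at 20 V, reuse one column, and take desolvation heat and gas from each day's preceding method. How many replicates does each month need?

Here too, fragile molecules pass through an energetic step before being counted, and such steps can convert one form into another. Our counterpart to hot detergent is the ion source, which can strip sialic acid, probably during spraying and drying. Sialylation would read low, and changing settings could mimic or hide decay, however many replicates we ran.

On this instrument, the loss depends on desolvation temperature, gas flow and, less strongly, capillary voltage. Neither a low cone voltage nor a flat cone ramp excludes it.

1. At a sialylated parent's retention time, measure its area P and the area D of the form lacking one sialic acid, with the native smaller form separated.
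2. Starting near 400 °C, 400 L/h and 3 kV, vary all three together.
3. Minimize D/(D + P) while keeping adequate signal, and fix those settings for every month.
4. Choose replicate numbers from the scatter among digests at those settings.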